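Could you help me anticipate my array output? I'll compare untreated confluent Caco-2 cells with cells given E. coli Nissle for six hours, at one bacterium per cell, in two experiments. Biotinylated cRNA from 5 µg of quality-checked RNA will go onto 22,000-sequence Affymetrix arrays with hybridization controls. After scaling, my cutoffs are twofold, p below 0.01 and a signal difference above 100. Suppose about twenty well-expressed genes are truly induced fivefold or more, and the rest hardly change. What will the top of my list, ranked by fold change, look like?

With 22,000 sequences, p below 0.01 alone could pass roughly 220 by chance, so it is fair to ask whether noise could reach the top of your list. It would also have to produce a large fold change and a difference above 100. Big spurious ratios arise mostly near background, where a shift from 10 to 50 looks fivefold, and your difference filter removes those. For well-expressed transcripts on good arrays, replicate variation is typically a few tens of percent, far short of fivefold. Each sequence is also measured by multiple probes, and scaling works well when most genes are unchanged. A local blemish is unlikely to repeat in both experiments.

The top of your list should therefore be dominated by the roughly twenty truly induced genes, raised in both experiments, with some appearing twice through duplicate probe sets. Their order will be approximate, their ratios may be somewhat compressed, and a few may miss the p cutoff. Below them, expect a sharp drop to a short tail near twofold, where any false positives will mostly sit.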